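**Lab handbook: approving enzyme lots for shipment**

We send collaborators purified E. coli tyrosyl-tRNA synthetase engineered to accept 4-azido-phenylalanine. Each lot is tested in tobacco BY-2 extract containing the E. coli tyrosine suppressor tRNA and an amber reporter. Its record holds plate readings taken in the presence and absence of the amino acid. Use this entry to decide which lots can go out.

Approving a lot on those readings could ship dead protein. The extract can produce azide-dependent fluorescence unaided, probably because its own synthetases charge the suppressor tRNA.

1. Run parallel wells with storage buffer replacing the enzyme and everything else unchanged. These reveal what the extract does alone.
2. Release a lot only if it consistently outshines those wells, because only that increase demonstrates activity.
3. Retest ties with less analogue or tRNA, since strong host charging can conceal good enzyme.
4. Repeat the control for every extract batch, as little is known about its variability.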